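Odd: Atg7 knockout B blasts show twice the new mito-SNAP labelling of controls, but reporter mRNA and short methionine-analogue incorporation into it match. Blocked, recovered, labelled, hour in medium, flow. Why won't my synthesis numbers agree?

They measure different things. The short pulse reports synthesis, whereas SNAP signal also depends on survival and labelling. My first suspect is that controls lose signal through mitophagy during recovery and that final hour, while knockouts retain it.

To check whether an hour matters in B blasts, wash cold and read immediately. Chase aliquots at 37 °C for 30, 60 and 120 minutes with and without 20 nM bafilomycin A. A widening gap that bafilomycin reduces supports turnover. If they already differ at time zero, shorten recovery.

Next, label immediately after blocking, since a larger old pool in knockouts could leave more unblocked tag. If so, increase the block concentration or time.

Dye handling could also differ. Label with and without 50 µM verapamil to test whether controls pump out more substrate, and use fully blocked cells to check free dye retention.

If it remains unclear, compare in-gel fluorescence with an anti-SNAP blot. Meanwhile, trust the metabolic pulse for synthesis.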